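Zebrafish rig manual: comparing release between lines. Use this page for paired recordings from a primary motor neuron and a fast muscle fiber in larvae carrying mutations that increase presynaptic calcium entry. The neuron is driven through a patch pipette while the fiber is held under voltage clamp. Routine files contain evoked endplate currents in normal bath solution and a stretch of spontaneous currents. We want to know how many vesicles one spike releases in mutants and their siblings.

The essential step is to find, for each genotype, a calcium concentration at which about 80% of spikes release nothing. About 90% of the remaining responses should then be single vesicles. Spontaneous currents are a doubtful substitute, since at hyperexcitable synapses they can stay enlarged after tetrodotoxin or calcium removal has eliminated the giants. A divisor twice the true size halves your answer.

1. Record the mean evoked current, I, in normal solution. This is the response you will convert into vesicles.
2. Reduce calcium in stages, with no tetrodotoxin, until you reach the target failure rate. Never borrow the siblings' concentration, because mutants may still release several vesicles there.
3. Evoke several hundred spikes to obtain about 100 successes. Confirm each spike and score only currents at the expected delay, so that missed excitation and stray minis do not distort the count.
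4. Build an amplitude histogram and assign q to the center of the first peak above the failures. The average success is too large because some are multiples.
5. Calculate m_low = ln(trials/failures). It describes this solution only and is unreliable with few failures.
6. Report I/q for normal solution. Keep holding potential and recording quality constant so that q carries over. Unclamped potentials instead need V/[q(1 − V/D)], with q in millivolts, V the mean response and D reversal minus resting potential.
7. Divide the mean low-calcium current, including failures as zeros, by m_low. Expect roughly q. A higher value suggests that vesicles are not released independently.
8. Lower calcium once more. More failures and fewer large currents should accompany an unmoved first peak.
9. Compare q with both sets of minis, because multivesicular minis are an indirect inference from flies. A normal q with large mutant minis favors that explanation, while a persistently raised q suggests larger quanta. Where minis equal q, they are an acceptable divisor.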